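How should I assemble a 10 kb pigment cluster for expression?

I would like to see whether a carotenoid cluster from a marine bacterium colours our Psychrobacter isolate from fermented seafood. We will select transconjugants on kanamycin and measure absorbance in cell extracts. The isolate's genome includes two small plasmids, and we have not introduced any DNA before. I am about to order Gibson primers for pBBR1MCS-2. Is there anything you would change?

Use a shuttle with a native Psychrobacter replicon, and test it empty in your isolate before ordering those primers. Some Psychrobacter strains appear unable to replicate pBBR1MCS-2, in which case even a perfect assembly and an efficient mating will give no true transconjugants.

The shuttle also needs an E. coli origin, a usable marker and an origin of transfer. Compare its replication gene with those on your two resident plasmids, and avoid a close match because they may be incompatible. For 10 kb, a replicon from a large plasmid is worth considering, although its advantage is unproven.

Plain pBBR1 behaves differently in different labs' hands and works in at least one strain, so include it in the test mating if you want to keep that option. Count transconjugants per recipient. Success with just the shuttle suggests a replication barrier. If both fail, check the donors against a permissive host first.

Finally, isolate intact plasmid from restreaked colonies and score retention after antibiotic-free growth matching your pigment experiment. Design the assembly around the backbone that passes.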